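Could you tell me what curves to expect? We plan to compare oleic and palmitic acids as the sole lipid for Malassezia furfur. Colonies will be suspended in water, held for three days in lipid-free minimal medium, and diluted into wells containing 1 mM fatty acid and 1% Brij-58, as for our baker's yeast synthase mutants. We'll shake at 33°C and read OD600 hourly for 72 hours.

Most people would worry that leftover lipid will make every well grow, but your water suspension and three days of starvation take care of that. I'm more concerned that the means of dissolving the nutrient was chosen for a different organism. Whenever food has to be supplied in a carrier, growth tests the two together. If the carrier doesn't suit the new species, a perfectly good nutrient looks useless, and the curve can't tell you which was at fault.

Your carrier is Brij-58, and although it serves baker's yeast, starved M. furfur doesn't grow in it on either acid. Expect two flat lines, which you could easily take to mean that neither chain is enough by itself. Nobody knows whether Brij inhibits the cells or fails to hand over the fatty acid. Lowering it, even to 0.001%, doesn't help, and the weak growth in older Brij protocols may have come from lipid carried over with the inoculum.

Use 1% Tergitol NP-40 instead, taking care not to order Nonidet P-40, which is a different product. Make each fatty acid at 10 mM in 10% Tergitol, warm to dissolve, and filter. Rewarm the palmitic stock before use, then dilute both stock and starved cells tenfold into minimal medium. Give each supplement a cell-free blank, and include cells with Tergitol alone. Those control wells should stay clear, while oleic and palmitic acids should give efficient and roughly equal growth.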